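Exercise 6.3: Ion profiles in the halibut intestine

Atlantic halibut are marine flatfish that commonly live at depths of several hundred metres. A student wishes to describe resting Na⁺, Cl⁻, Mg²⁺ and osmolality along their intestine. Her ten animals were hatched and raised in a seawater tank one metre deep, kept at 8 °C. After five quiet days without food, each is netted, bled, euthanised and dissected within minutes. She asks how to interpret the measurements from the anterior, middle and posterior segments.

Consider first how the animals reached the bench. Fish pulled rapidly from deep water can apparently take seawater into the intestine, which mimics an absorption gradient, and they need recovery at habitat temperature before sampling. These halibut have always lived in a shallow tank and underwent no such ascent. Prompt dissection is therefore appropriate, and no recovery group is needed.

The student should calculate segment means, compare them by repeated-measures analysis, and present them beside the plasma data as resting values for halibut under these rearing conditions.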